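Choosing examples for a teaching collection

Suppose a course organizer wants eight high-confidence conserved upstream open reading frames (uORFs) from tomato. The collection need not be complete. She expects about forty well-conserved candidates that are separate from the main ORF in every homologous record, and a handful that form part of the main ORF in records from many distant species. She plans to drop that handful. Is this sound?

Dropping widely fused candidates is risky when the aim is to recover as many regulators as possible. One genuine flowering-plant uORF family appears fused in roughly a quarter of transcript records, so a discovery screen would normally keep conserved candidates with fused fractions under 0.3 and leave widespread fusions unresolved.

This collection, however, needs only eight entries and has forty unfused candidates to draw on. Losing a regulator costs it nothing, whereas including a protein fragment would weaken it. She should drop the handful and choose the eight best-supported unfused candidates.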